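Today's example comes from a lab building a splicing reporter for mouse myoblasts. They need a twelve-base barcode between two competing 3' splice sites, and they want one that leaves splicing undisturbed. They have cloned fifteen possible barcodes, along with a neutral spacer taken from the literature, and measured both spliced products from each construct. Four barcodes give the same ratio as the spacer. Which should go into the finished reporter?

You probably want one of those four. But ask how the spacer earned its name. It may have been picked simply for lacking exonic enhancers and silencers. Intronic motifs run five to seven bases, there are hundreds, and between competing sites they tend to suppress the intron-proximal one. If the spacer holds one, you have just selected four suppressors, while the harmless barcodes looked like enhancers.

So let's find zero properly. First, search every control, cloning junctions included, for exonic enhancers, exonic silencers and conserved intronic elements, using all members of each family. If you have no catalog, take mammalian alignments and count five- to seven-base words in the 400 intronic bases on either side of internal exons. Flag those conserved more often than other words of their length, by chi-squared test at Bonferroni-corrected p below 0.001.

Second, and this matters most, transfect six to nine unrelated twelve-base controls in triplicate. You need several because a sequence can pass every search and still move splicing.

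Third, compute distal / (distal + proximal) and compare the controls with one another. Any that has a motif and shifts as predicted gets reclassified, and you say so. Unexplained outliers stay on the graph.

Fourth, test each barcode against the average of the remaining controls, say by t test at p below 0.01. Weigh its shift against the scatter among control sequences, because close triplicates show only precision. Then repeat against the most suppressive remaining control to see which suppressor calls survive.

Now choose a barcode that passes the search and sits near the panel's average. Until then, those four are unresolved.

The evidence for this tendency rests on few controls and mostly duplicated motifs in human cells. Position, flanks and cell type can change it, so measure the spacer against your panel in myoblasts.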